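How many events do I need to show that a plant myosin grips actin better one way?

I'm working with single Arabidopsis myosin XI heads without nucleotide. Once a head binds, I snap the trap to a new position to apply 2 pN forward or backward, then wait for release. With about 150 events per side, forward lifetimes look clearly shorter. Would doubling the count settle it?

More events cannot settle it, because snapping the trap may itself change how the bond breaks. Jumps can create asymmetry that vanishes with gradual loading. That is documented for just one dynein fragment, so test your myosin directly.

Leave the trap stationary and sweep the stage both ways at 5–6 pN/s, keeping attachments that start unloaded. Calculate k(F) = r(F)p(F)/S(F) from the measured loading rate, rupture-force density and surviving fraction, respectively. Compare this with your inverse mean lifetimes for each direction. If they disagree, call the asymmetry protocol dependent.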